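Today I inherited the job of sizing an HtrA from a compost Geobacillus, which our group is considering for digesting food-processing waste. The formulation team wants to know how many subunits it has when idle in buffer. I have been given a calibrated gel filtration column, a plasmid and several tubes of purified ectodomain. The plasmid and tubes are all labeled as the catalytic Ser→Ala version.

These tubes alone cannot answer the question, because losing that serine can push a monomeric HtrA into hexamers. That is known from only one enzyme, so I need to check ours directly. Could I just refold to remove bound peptides? No, the substitution would still be there. I will revert the plasmid, purify the wild type, confirm that it is intact and cuts β-casein, and size both proteins at equal concentrations without substrate. The team gets the wild-type answer, and I will not reject a monomer merely because familiar HtrAs are trimers.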